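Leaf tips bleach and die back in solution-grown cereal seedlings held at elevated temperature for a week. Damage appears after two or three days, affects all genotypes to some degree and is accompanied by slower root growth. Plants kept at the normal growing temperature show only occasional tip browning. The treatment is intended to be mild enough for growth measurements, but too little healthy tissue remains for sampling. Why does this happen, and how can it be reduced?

The likeliest cause is excessive water loss. Heating without humidifying makes the air much drier, so leaf tips dehydrate and accumulate salts carried in the transpiration stream. The slower root growth suggests that overheated solution is contributing. In order of likelihood, these are the things to correct.

1. The air is too dry. Match the vapour pressure deficit to the controls, at around 1 to 1.2 kPa, which means about 65% relative humidity at 25°C and 80% at 35°C. Shield the plants from direct fan draughts, and check leaf temperature, as humid air reduces evaporative cooling.

2. The roots are too warm and short of oxygen, since warm solution holds less while roots consume more. Aerate continuously and use opaque, reflective tubs. Unless root heating is part of the experiment, hold the solution at 20 to 25°C for temperate cereals with a water bath or cooling coil.

3. The solution is concentrating. Occasional browning in the controls suggests that it may already be a little strong. Use half strength, top up daily with deionised water, renew every two or three days and keep the pH at 5.5 to 6. If the youngest leaves have withered, unopened tips, suspect poor calcium delivery and keep calcium near 2 mM. Scorch on the oldest tips points instead to excess salt or boron.

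4. The combined heat and light are too severe, particularly if bleaching is worst nearest the lamps. Use about 250 to 300 µmol/m²/s, raise the temperature over a day or two and make nights 5 to 8°C cooler.

To separate these, run a four-day pilot with one sensitive genotype, comparing current conditions with higher humidity, cooled roots and both together. A vented clear cover will supply the humidity, but put a logger underneath because it traps heat.

If damage persists, lower the temperature by 2 to 3°C or heat for only six hours daily. Sample the middle of the youngest fully expanded leaf, and apply any solution or lighting changes to the controls too.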